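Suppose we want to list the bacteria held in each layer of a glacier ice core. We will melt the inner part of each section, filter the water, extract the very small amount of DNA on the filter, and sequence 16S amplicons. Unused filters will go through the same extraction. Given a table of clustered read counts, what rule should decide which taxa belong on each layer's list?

Start with where reads come from: the ice, a few dominant contaminants that often reach every reaction, and many minor contaminants that come and go. Amplify one blank extract five times, and most of its species will appear just once.

It follows that a blank shows only some of the contaminants a sample can carry. Deleting the taxa seen in blanks, even several blanks, leaves many false inhabitants of the ice.

Now consider a contaminant that does reach every reaction. It is amplified in the same tube as the sample, and the sporadic ones generally stay beneath it. Its abundance therefore marks how high contamination reaches in that tube. This gives the procedure.

1. Divide a blank extract among five PCRs and confirm that they share a dominant contaminant. Dividing finished product would conceal the variation, which has already arisen by then.
2. Discard clusters under 50 reads, and list the five leading contaminants in each extraction control of the run.
3. In each ice sample, let C be the abundance of the most plentiful listed contaminant.
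4. Accept taxa above C, even if controls hold traces of them.
5. Call taxa from 0.2 × C to C likely, provided no blank contains them. Sporadic contaminants occasionally climb to 0.8 × C.
6. Omit everything lower, at the cost of some real taxa below about ten copies per PCR.

The fraction 0.2 works for clustered MiSeq reads but is not established across kits or for diverse communities, which ice may hold. Scale each blank's taxa to its top contaminant, and set your fraction where sporadic taxa start multiplying steeply. Test it on a diluted mock community with staggered abundances, and retest with new reagent lots. A true resident that is also a dominant contaminant remains unresolvable.

Finally, the argument requires C to exist. Where blanks share no dominant contaminant, or a layer contains none from the list, measure load by qPCR. Accept the taxa if load is substantial. Otherwise, run replicate PCRs and keep only recurring taxa that the controls do not explain.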